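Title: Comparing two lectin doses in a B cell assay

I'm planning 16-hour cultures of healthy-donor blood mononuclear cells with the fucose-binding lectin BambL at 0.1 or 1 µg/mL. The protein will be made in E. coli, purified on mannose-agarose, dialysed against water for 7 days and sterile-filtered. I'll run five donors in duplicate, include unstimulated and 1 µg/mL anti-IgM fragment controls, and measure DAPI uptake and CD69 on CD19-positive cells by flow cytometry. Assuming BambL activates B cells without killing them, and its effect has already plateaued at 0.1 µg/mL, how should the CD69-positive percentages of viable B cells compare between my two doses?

BambL is multivalent, so it binds and clusters fucosylated glycoproteins on the B cell surface, including the antigen receptor. The resulting signalling induces CD69 within hours, and expression is well established by 16 hours. The CD69-positive percentage counts how many cells have crossed your gate. Once all the cells able to respond have done so, more lectin adds no further positives, even if the plateau lies well below 100%.

With a protein made in E. coli, it is natural to wonder about endotoxin, which dialysis and sterile filtration do not reliably remove and which would be ten times higher at your upper dose. To separate the doses, however, it would have to kill B cells or recruit a substantial group that the lectin had left unactivated. Resting human B cells, unlike mouse B cells, have very little TLR4 and respond poorly to lipopolysaccharide, and typical carryover would not kill them overnight. Monocytes in your cultures do respond, and their cytokines could add some bystander CD69, but that is likely to be small on top of a lectin response that is already maximal. It is unlikely to change this comparison.

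**The CD69-positive percentages should therefore be about the same at 0.1 and 1 µg/mL, and both should be clearly above the unstimulated control.** Since you assume no killing, DAPI uptake should stay near the unstimulated level, and the viable gate will sample comparable populations at both doses. Anti-IgM should also raise CD69, although it need not reach the same percentage as BambL.

Donors may plateau at quite different levels, so average the duplicates and compare the doses within each donor, giving five paired observations. Those differences should scatter around zero, with no consistent advantage for the higher dose.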